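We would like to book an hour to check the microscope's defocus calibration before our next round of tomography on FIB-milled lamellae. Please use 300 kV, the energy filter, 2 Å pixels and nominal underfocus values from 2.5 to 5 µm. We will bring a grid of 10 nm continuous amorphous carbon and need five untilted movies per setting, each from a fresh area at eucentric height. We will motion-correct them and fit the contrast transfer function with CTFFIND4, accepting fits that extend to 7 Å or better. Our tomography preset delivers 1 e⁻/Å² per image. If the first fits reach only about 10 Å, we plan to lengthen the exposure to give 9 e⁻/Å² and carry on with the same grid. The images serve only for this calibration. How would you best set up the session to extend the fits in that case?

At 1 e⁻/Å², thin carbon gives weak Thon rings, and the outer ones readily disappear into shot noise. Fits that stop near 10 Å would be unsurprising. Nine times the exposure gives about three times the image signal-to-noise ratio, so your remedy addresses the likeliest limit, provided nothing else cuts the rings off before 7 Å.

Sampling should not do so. Your 2 Å pixels put Nyquist at 4 Å. A new dark ring appears whenever the product of wavelength, defocus and squared spatial frequency increases by one, so at 300 kV and 5 µm underfocus the rings near 7 Å lie about 0.0036 reciprocal ångströms apart. That is a little under four pixels in a 512-pixel spectrum, enough to resolve them, and they spread out at your lower settings.

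Nor should the specimen impose a limit. Rings from different depths can fall out of step in a thick sample, but you are bringing 10 nm of carbon and imaging it untilted, so the whole film is effectively at one defocus. It tolerates the higher dose easily, and there is no later tilt series to save dose for. Since a longer exposure changes neither the lenses nor the illumination, you will be measuring the same calibration.

I would run the session as you propose. Should the first fits end near 10 Å, keep the grid in place and expose for 9 e⁻/Å², recording more frames so that motion correction can follow the drift.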